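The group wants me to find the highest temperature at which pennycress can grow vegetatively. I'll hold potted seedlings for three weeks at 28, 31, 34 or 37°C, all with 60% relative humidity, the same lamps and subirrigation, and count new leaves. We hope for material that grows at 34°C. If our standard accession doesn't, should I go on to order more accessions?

This series looks as if it varies one thing, but a constant relative humidity across rising temperatures is also a series of increasing dryness. Each warmer step leaves more room in the air for vapor. Somewhere along such a series, water loss may become limiting before temperature does.

My vapor pressure deficits would run from about 1.5 kPa at the bottom to 2.5 at the top. If pennycress roots can't meet the higher demands, the apparent ceiling will be too low, and screening more accessions could turn into an unintended search for water economy.

I know that potted Arabidopsis should be kept at 80% humidity or above for weeks beyond about 32°C. It then grows at 36°C, whereas watering alone in ordinary chamber air leaves it stalled, probably through water stress. That guidance rests on limited experience and doesn't cover pennycress, so it only tells me what to test. Before ordering seed, I'll repeat the lowest failing temperature with the same accession, at both 60% and at least 80%, using loggers among the pots to confirm equal temperatures. Growth in the humid set alone would show that the first ceiling depended on humidity. I'd then redo the upper steps in humid air, and quote any limit together with its humidity.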